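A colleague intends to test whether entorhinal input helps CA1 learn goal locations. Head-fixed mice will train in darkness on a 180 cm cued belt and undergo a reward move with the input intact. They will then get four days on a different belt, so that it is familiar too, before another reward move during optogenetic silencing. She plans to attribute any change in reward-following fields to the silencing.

The main weakness is that silencing always falls on the second belt. Four days of familiarisation do not guarantee an equivalent baseline. In at least one comparable setup, stationary and reward-following fields are about equally common on the first belt, whereas on the second around half of retained fields follow the reward and few stay. That happens without silencing and survives matched training. Here it could conceal a real impairment or pass for an enhancement.

Because the effect is not consistent from lab to lab, she should first look for it in a few trained, unsilenced mice, testing the original belt one day and a new belt the next. Each test should have 100 laps before and 100 after a 90 cm reward move. Shifts of 0–15 cm count as space-referenced, 16–74 cm as intermediate and 75–90 cm as goal-referenced. She should report all three fractions for each mouse, with the number of cells lacking a field in either block. Nearly unchanged fractions would let her work from that baseline.

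A clear move toward the goal calls for three additions. She should counterbalance which physical belt is learned first. She should retest a control group on the first belt, to capture the effects of elapsed time and a repeated move. Most importantly, she needs an unsilenced group tested on the second belt after matched fixed-reward training, about 700 laps on each. Total practice will still be greater by then, so this does not isolate order itself.

If the bias disappears in that group, her familiarisation period is doing its job. If it remains, she can neither call it a pure novelty response nor merge the belts into one familiar baseline.

I recommend revising the plan so that silenced mice are compared with unsilenced mice on their second belt, with first-belt results reported separately.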